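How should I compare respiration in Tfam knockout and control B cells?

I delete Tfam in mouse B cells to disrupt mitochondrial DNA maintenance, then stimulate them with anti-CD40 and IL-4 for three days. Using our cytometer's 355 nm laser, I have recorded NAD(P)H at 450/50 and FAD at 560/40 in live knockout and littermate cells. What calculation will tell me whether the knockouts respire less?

Most people calculate FAD/(NAD(P)H+FAD) and read a lower value as less respiration, but that rule comes from acute inhibition and could rank your genotypes backwards. Activation normally increases NAD(P)H. B cells unable to maintain mitochondrial DNA can miss nearly that whole increase, leaving them with a higher ratio although they respire less.

Repeat the run with resting and activated cells of both genotypes, gating on matched subsets. Equilibrate aliquots for 45–60 minutes with and without glucose, and hold the temperature constant. Record baseline medians, add oligomycin (titrated around 10 µM), and reread until the signal levels off.

That response is your most informative reading. Respiring cells gain NAD(P)H, whereas a high ratio with little gain suggests defective respiration. Following with about 5 µM FCCP should undo the rise in controls. Report both channels alongside the ratio.

The reversal rests on limited mouse B cell evidence, and other labs have had mixed results. Establish its direction and size against your littermates, and confirm the defect by measuring oxygen consumption.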